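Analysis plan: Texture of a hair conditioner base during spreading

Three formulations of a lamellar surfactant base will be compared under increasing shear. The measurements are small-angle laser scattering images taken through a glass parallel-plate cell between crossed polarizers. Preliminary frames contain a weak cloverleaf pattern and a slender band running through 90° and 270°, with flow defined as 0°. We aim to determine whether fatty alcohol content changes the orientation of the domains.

The customary analysis integrates around the entire pattern and attributes all anisotropy to the sample. Its weakness is that the cell or optics can generate a slender band even with polarizers crossed, inflating apparent orientation and burying the cloverleaf. Evidence on how often this happens is scant, so we will test our own apparatus first.

1. We will acquire empty-cell images with beam position, polarizers, exposure, and gain matched to the sample runs.
2. We will repeat them at angles spanning a full turn of the lower plate, and the upper plate where possible. This is the essential control, since the band may arise from only some patches of glass. Onset at high strain cannot replace it, because plate travel and birefringence also vary with strain.
3. Any band in these images will prompt cleaning or selection of a clear position, followed by new measurements.
4. Residual artifacts will be masked with sectors sized from the blanks and held constant across formulations. Excluded pixels will be coded as missing. We will not subtract a single blank, which represents only one plate angle.
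5. Azimuthal profiles will use one interval of q = (4π/λ)sin(θ/2) that avoids the beam stop and resolves the cloverleaf. Here λ is the laser wavelength and θ = arctan(r/L), for distance r from the beam center and sample-to-screen distance L.
6. Lobe angles will be compared only when all four peaks are reproducible, form pairs about 180° apart, and withstand modest changes in mask width. Concealed lobes will be listed as unresolved, since they may still exist.

Captions will specify confirmed artifacts, the control, and excluded sectors. Bands in frames lacking a control will be labeled as undetermined in origin.

A band missing from all blanks that survives cleaning and reloading and responds reproducibly to shear will be retained as micron-scale structure. Statements about bilayer orientation will require separate support, such as X-ray scattering.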